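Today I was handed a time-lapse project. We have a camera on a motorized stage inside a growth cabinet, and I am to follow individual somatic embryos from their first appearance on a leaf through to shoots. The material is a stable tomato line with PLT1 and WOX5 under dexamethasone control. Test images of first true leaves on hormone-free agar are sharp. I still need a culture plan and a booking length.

Mixing 10 µM dexamethasone into the agar would keep my view clear, but I would end up filming a mass of globules that never reach the cotyledonary stage. I need embryos that keep going, even if there are few. That means leaving inducer and hormones out of the agar and delivering dexamethasone from a bead on the leaf's upper side. I can live with it hiding a small area.

To cast the beads, I'll let 10 µl drops of sterile 1.6% alginate fall into an excess of 1% calcium chloride. Their first bath, lasting over an hour, will be liquid Murashige and Skoog with vitamins, sucrose at 20 g/l and MES at 0.5 g/l, adjusted to pH 5.8. Their second will be the same with 10 µM dexamethasone added. I'll try two hours in a generous volume, then one bead per leaf until I see embryos. Those three choices are guesses.

I expect something to film at around week four. Once an embryo has cotyledons, I'll detach it and continue imaging it on a dish without inducer. Shoots take about eleven weeks from induction, so I'll book that with some slack. If the leaves stay blank, I'll try newly loaded beads. If globules pile up and stall, I'll shorten the contact or weaken the loading solution.

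I can't promise a yield, because the evidence is only qualitative. I'll reserve stage positions for solvent-only beads and a few leaves on dexamethasone agar. My score will be cotyledonary embryos and rooted plants per explant, since automatic counting of round objects would pick the wrong winner. I also won't claim that confining induction is the mechanism. A bead cuts the total dose too, and weak or brief induction through the agar is untested in these lines.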